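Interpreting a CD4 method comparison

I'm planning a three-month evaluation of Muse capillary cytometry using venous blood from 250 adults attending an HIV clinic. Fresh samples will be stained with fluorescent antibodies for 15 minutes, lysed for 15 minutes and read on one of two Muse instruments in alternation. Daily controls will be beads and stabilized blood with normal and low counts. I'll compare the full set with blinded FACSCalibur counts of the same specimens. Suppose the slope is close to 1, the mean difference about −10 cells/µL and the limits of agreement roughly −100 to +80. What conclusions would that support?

Let's start with what the Muse detects: fluorescent particles of roughly lymphocyte size passing through a capillary, counted in a measured volume. Monocytes or debris could add events, while weak staining or a partial blockage could lose them. If we were mostly counting something other than CD4 lymphocytes, though, we would not track an independent cytometer with a slope near 1 and a mean difference of only 10 cells/µL. Substantial monocyte inclusion would tend to give a positive bias, especially at low counts, and these figures give us no hint of that.

Next, we have two instruments, and opposite errors could cancel in the mean. How big could that be? Our limits imply a standard deviation of about 46 cells/µL. As a rough calculation, a 40-cell gap between instruments would contribute 20 cells of standard deviation, and removing it would narrow the total only to about 41. So the pooled figures alone don't exclude a gap, but its effect is already included in our limits. Both machines also face the same daily bead and blood controls, which should expose a persistent offset of that size, and alternation gives them comparable patients. A large hidden difference is unlikely, and we can confirm this by splitting the existing data by instrument.

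Finally, we should ask where the scatter lies. An error of 90 cells matters much more at 200 than at 800. Absolute differences usually grow with the count, so the pooled limits probably overstate the error at the low end, which our difference plot will show.

We can conclude that the Muse agrees well with the FACSCalibur for fresh adult venous blood, with negligible average bias and about 95% of results between 100 cells/µL lower and 80 higher. That supports routine monitoring in this clinic, provided we report agreement near 200 cells/µL and repeat borderline results that would change care.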